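A sensor chemist naturally assumes that a DNA probe giving no signal has not bound its target. Yet transistor sensors for cortisol respond only if binding also reshapes the probe. At some temperatures it binds silently, probably because it already has the right shape. A detector that relies on a consequence misses events lacking that consequence.

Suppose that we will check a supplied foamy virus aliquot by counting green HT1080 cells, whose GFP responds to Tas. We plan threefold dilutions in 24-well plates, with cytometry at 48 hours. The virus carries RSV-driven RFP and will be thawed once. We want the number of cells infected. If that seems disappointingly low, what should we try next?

Infection corresponds to binding, and Tas production to the change in shape. Genomes that are silent or defective go uncounted, so a sound aliquot may look spoiled. The chemist can vary temperature, but our remedy is a more direct readout.

Read the red channel before replacing anything. With this constitutive marker, only about 10% of red cells are green at two days, so the green titer runs roughly tenfold low. A Tas-linked marker could not expose the gap, since it misses the same cells. Report the red titer together with the green share, collecting 400,000 cells at 1% red to estimate that share with about 5% relative error.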